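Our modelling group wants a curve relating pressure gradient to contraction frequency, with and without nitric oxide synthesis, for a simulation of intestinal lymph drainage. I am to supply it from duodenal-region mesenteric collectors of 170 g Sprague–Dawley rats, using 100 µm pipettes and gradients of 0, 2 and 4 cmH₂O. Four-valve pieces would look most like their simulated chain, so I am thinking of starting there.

A quick fit to four-valve data would probably give a slope near zero, and the simulation would then treat lymphatics as indifferent to flow. Only about one long segment in ten responds in this setup, likely for want of shear. Most two-valve segments slow, to roughly half their frequency at 4 cmH₂O, though I cannot credit the whole difference to length, since animals and preparation may contribute.

Adding 1 mM luminal L-arginine would give me a pharmacologically enhanced curve. It also competes with L-NAME, so my supposedly blocked curve could retain inhibition that the modellers would assign to another pathway.

I will therefore cut two-valve pieces and fill them with plain Krebs containing 0.5% albumin. Once equilibrated, each gets two minutes at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O, and must recover at least 75% of baseline amplitude. I will repeat the series after 20–30 minutes of 100 µM bath L-NAME. The modellers will get those paired curves, with their spread, labelled as two-valve measurements.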